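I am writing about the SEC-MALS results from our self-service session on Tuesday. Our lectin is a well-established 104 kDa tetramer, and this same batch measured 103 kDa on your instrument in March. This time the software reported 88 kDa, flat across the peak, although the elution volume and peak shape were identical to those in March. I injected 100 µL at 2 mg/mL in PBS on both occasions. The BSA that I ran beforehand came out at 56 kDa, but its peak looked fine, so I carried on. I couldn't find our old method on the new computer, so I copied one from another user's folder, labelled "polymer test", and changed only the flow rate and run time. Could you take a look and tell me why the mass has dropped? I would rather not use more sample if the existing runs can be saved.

Your lectin is almost certainly still a tetramer, and the runs should be recoverable without more sample. The likely cause is a processing setting inherited from the "polymer test" method. BSA should read 66.4 kDa, so both proteins are about 15% low, and correcting the lectin by the BSA error (88 × 66.4/56) gives 104 kDa. The unchanged elution volume supports this.

I haven't seen the files, so please save copies and first check the dn/dc assigned to each peak. It should be about 0.185 mL/g for protein in PBS. With concentration taken from the refractive index (RI) detector, the reported mass varies inversely with dn/dc, so a value near 0.22 would explain everything. Many polymers have lower values, however, which would raise the mass, so this may not be the culprit.

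Next, compare the light scattering and RI calibration constants with the instrument's current values, since a copied method can carry old ones. Confirm too that the solvent is PBS or water and the concentration source is RI, or UV with the correct extinction coefficient. The calculated mass under the lectin peak is a useful shortcut. If it is about 15% lower than in March, for the same 200 µg injected, look at dn/dc. If it is about 18% higher, look at the concentration detector's calibration or the extinction coefficient. If it is unchanged, look at the light scattering constant or solvent.

Once those are corrected, redo the normalisation, alignment and band broadening on the BSA monomer peak. When that reads 64 to 68 kDa, apply the same settings to the lectin. If the settings were all correct and BSA remains low, the instrument needs its flow cell and calibration checked by us. You can still rescale Tuesday's result against BSA, provided you report that correction.

Please send both data files and the March run if you would like them checked. For future sessions, save the corrected method as your own template, and confirm that BSA is within 5% before injecting your sample.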